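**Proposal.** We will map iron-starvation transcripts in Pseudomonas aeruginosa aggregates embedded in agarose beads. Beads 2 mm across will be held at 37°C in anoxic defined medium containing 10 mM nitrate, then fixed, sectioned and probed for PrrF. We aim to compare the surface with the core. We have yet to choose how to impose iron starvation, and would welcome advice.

**Review.** The nutrient to be restricted is also one on which these cells' respiration depends. In such cases the manner of restriction matters, because cells cut off entirely may lack the means to express a response. Here the dependence comes from nitrate respiration, and iron-free beads might give uniformly dim sections, wrongly suggesting that aggregates feel no shortage.

In liquid anaerobic cultures, dropping iron from the recipe can virtually arrest growth with little induction of PrrF or pvdS, probably for that reason. Small, iron-poor aggregates would thus be no assurance of a response. Adding the Fe(II)-binding protein calprotectin to replete medium can instead sustain growth and strongly induce both. The evidence is inconsistent between laboratories, and its extension to beads is conjecture.

Please add a pilot comparing omission with 0, 10 and 20 µM calprotectin, the latter series in 5 µM Fe(II) and 1 mM calcium. Include liquid cultures to reveal any effect of the gel, and assay znuA and mntH2, since other metals are also sequestered. Adopt the gentlest condition under which PrrF, feoB and phuR are induced while viable counts per bead increase.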